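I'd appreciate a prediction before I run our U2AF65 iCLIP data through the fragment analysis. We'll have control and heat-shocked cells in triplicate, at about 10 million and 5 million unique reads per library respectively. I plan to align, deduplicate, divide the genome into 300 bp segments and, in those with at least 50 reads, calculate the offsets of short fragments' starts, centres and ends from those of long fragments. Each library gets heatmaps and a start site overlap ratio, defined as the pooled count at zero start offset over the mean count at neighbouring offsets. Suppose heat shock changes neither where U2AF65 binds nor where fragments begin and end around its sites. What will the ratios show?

The main question is whether halving the depth changes the ratio. Fewer reads reduce the counts at zero and neighbouring offsets by the same expected factor, which cancels. Because counts are pooled before division, millions of reads should keep the denominator well away from zero.

The 50-read threshold does restrict the smaller libraries to more heavily covered segments, and heat shock changes transcript abundance. That would matter if the retained segments had substantially different start patterns. With the same protein generating starts in the same way, a modest difference is more likely.

Among the handling steps, RNase has cleavage preferences, while ligation and gel purification favour certain ends and lengths. These can influence the absolute ratio, but they are shared between conditions, and fragment boundaries are stipulated to be unchanged. The peptide left after proteinase digestion stops reverse transcription at the crosslink for short and long fragments alike.

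The ratios should therefore be similar in control and heat-shocked cells, and above one, as expected for U2AF65 fragments sharing truncation sites. Both sets of heatmaps should show starts concentrated at zero offset, with centres and ends shifting by length. Heat-shocked libraries will have fewer qualifying segments and somewhat noisier plots.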